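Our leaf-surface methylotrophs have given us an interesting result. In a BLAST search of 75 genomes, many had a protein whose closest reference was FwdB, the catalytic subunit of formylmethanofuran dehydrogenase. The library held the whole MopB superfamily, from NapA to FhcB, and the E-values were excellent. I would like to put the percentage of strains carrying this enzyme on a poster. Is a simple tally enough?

Your tally may include FhcB, a cofactor-less scaffold that can match FwdB best even when both are references. Excellent E-values cannot settle this, since losing one metal ligand barely affects them.

Align every hit, translated in full with any selenocysteine preserved, against characterized FwdB and FhcB. Use an FwdB structure to identify the metal-binding position, distinguishing it from iron-sulfur cysteines. Count a strain only if a hit has cysteine or selenocysteine there, and divide by 75. Give a second percentage including fragmentary or ambiguous cases. Until then, write "FwdB-like or FhcB-like homologs."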